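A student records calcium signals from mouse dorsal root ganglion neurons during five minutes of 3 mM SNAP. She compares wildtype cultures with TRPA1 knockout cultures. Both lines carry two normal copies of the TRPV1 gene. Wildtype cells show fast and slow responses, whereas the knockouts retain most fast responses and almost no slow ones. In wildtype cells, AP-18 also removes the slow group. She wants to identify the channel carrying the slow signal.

1. What should she compare first, and what does it show?

She should set the knockout beside the acute antagonist, splitting responses at about one minute and examining both size and frequency. Deleting TRPA1 and blocking it remove the same component, which points to TRPA1 as its carrier.

2. When can a missing SNAP response mislead, and does that apply here?

The difficulty arises when TRPV1 is deleted. TRPA1-mediated SNAP responses can then almost vanish, despite largely surviving acute TRPV1 blockade and despite a working mustard oil control. Her neurons all have normal TRPV1 genes, so that cause is absent. The dependence appears to run one way, consistent with her preserved fast responses.

3. What should she report?

She should give the ordinary interpretation: TRPA1 mediates the slow response under her conditions. She needs no sensitization experiment to rescue a partner channel. Should she later use TRPV1 knockouts, she should pilot her agonist in them, because the collapse is thinly documented, laboratories obtain mixed results, and many such neurons remain responsive to lidocaine or hemin.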